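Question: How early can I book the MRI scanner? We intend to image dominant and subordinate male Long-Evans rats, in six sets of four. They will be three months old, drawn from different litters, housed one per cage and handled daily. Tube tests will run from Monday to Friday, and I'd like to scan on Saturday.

Best answer: That date assumes that strangers will acquire an order just by being tested for one. Short contests are probably much better at exposing dominance than at building it. Singly housed male mice meeting only in a tube can keep trading places for a week. If rats do too, Friday's champion may be temporary, and you could wrongly conclude that rank leaves no mark on the brain.

This is only a suspicion for rats, and even mouse labs disagree, so pilot before booking. In mice, steady ranks can follow a resident-intruder round robin, and track relative defensiveness rather than attacks or weight. Try that under supervision, with each pair spending 30 to 60 minutes in each member's cage, alongside time-matched tube-only sets. Allow six days for encounters and at least seven for tournaments. Test stability against chance, require four unchanged round robins, and book according to how long that takes.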